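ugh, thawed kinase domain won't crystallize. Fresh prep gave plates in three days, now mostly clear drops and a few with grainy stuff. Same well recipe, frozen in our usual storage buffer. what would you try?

I'd microseed from the old plates, if you still have any. Clear drops suggest too little soluble protein or poor nucleation, and freezing may have added some aggregate.

1. Spin the thawed protein cold at top speed for 10 minutes and remeasure A280. Bring it back to the concentration that worked.
2. Compare the buffers. Glycerol or extra salt in the storage buffer can keep drops clear, so exchange into the original buffer with fresh reductant and any ligand.
3. Crush the plates in well solution and try seed dilutions from 1:10 to 1:10,000, at 80 to 120% of the original precipitant.

If spinning loses much protein or seeded drops stay grainy, run gel filtration and set up the monomer that day. Failing that, go back to fresh prep, and flash-freeze the surplus in 30 µL aliquots.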